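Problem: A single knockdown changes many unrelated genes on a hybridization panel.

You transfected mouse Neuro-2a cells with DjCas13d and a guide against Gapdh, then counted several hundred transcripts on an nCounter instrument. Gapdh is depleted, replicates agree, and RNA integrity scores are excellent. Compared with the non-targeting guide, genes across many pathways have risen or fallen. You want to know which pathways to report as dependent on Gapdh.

Reporting these pathways now could credit Gapdh with changes caused by the nuclease. Once bound to its target, Cas13d also cleaves other RNAs, and a plentiful target activates a lot of it. DjCas13d can then perturb hundreds of genes across the transcriptome with no visible rRNA damage, whichever instrument counts them. Your control misses this because its enzyme stays inactive, and agreeing replicates show only that the effect is repeatable.

1. Find the target's expression rank in RNA-seq data for your cells. Gapdh is normally well inside the risky top 5%. Lower ranks are not proven safe.

2. Repeat the knockdown with hfCas13d and the same spacer. This is the main remedy. Expect broadly similar depletion with many fewer changes, and accept losing a few percentage points of knockdown. Avoid CasRx, which also cuts bystanders heavily.

3. Test alternative guides if too much target remains. Diluting DjCas13d may leave the problem in place. Before calling either enzyme more potent, adjust plasmid amounts until their protein levels match.

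4. Before buying more panels, add an untargeted fluorescent reporter and read it at 24 to 48 hours. For each enzyme, compute the ratio of targeting-guide signal to non-targeting signal. Suspect collateral cleavage if it is consistently below one or if extra bands appear under 28S rRNA. Their absence does not establish specificity.

5. Give the remaining panel slots to targeting and non-targeting hfCas13d samples.

6. Check by panel probes or RT-qPCR whether reporter or Cas13d RNA dropped upon targeting. Where depletion is similar, set aside hits found only with DjCas13d.

7. Reproduce the pathways you intend to report by a Cas13-free approach, since hfCas13d is imperfect against extremely abundant transcripts.

Laboratories have not all seen the same ranking, and its support comes from few targets and cell lines. Use steps 4 and 6 to test it in yours.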